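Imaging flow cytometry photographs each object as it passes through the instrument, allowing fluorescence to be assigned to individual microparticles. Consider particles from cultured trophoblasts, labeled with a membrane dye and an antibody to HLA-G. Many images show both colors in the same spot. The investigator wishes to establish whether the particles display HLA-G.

Most people would first set a threshold using an isotype and antibody in buffer. Yet an antibody can exceed both by sticking to particles without its target, and such binding also produces overlapping spots.

Instead, prepare microparticles identically from several cell types confirmed to lack HLA-G. Stain equal amounts with the same antibody conjugate at the same concentration, and keep imaging settings fixed. Subtract their intensity from that of the trophoblast particles. Accept detection only when the excess consistently surpasses variation among negative preparations. Similar intensities mean that no specific staining was detected, although scarce antigen remains possible.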